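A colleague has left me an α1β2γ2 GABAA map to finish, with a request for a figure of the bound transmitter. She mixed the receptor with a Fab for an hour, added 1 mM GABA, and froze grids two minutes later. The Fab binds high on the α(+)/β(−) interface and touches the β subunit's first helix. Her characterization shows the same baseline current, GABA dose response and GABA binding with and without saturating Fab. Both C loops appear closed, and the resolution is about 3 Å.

I should build this as an ordinary GABA-saturated receptor, expecting a ligand in each pocket. Adding a binder first becomes a concern when it is a potentiator. By favoring the agonist-bound conformation, such a protein may close the contacted subunit's pocket from afar before agonist can enter. This Fab changes neither gating nor GABA binding, so it is functionally silent and gives me no reason to think it held an empty pocket shut. Two minutes at 1 mM is ample for accessible sites.

That leaves the routine work.

I'll begin by confirming that the final refinement used no symmetry and that the subunits are correctly assigned, using the Fab and the glycans as landmarks. That locates the two β(+)/α(−) pockets.

Then I'll fit the protein and adjust the side chains around each site. I'll leave the ligands out until those are settled, so that the poses come from her map.

Next, I'll view both pockets at one contour, check their local resolution, and fit GABA into the density at each. After refinement I'll inspect geometry, clashes and agreement with the half-maps, as I would for any small ligand. At this resolution I should be modest about exact hydrogen-bond distances.

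After that, I'll superimpose the model on agonist-bound and antagonist-bound references to describe the subunit orientations and loop C positions. Those comparisons will support the description of the conformation, and the ligand density will support the occupancy.

Finally, I'll draw the two sites side by side at the same threshold and put that value in the legend. The methods will give the concentrations, mixing order and incubation times, together with her evidence that the Fab leaves function unchanged. I see no need to make more grids with the order reversed, so I can finish the figure from the data she left.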